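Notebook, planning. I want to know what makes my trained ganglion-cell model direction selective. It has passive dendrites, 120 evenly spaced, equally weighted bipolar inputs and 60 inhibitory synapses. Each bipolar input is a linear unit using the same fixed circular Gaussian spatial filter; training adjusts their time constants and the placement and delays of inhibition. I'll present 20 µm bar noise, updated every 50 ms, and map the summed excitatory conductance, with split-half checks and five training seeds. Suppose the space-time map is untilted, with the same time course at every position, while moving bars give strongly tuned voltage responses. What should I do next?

Training could have built direction selectivity into excitation by arranging slow inputs on one side and fast ones on the other. That would make the time course vary across my map. Since the bipolar units are linear and I'm summing conductances, there is no hidden nonlinear component for moving bars to recruit. With noise bars sampling the preferred axis, a separable map is good evidence against that arrangement.

Could the stimulus have smoothed it away? Holding frames for 50 ms suppresses fast structure, but time-constant differences large enough to produce strong tuning should still alter the kernel's shape. The Gaussian filters blur neighbouring inputs together, but they do that for moving bars too. Neither gives me much reason to remap, particularly if the split halves and seeds agree.

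Summing does discard where each input lands, and passive dendrites delay distal signals, so excitation could acquire some directional bias on its way to the soma. Cable delays are usually short compared with a bar's transit, however, and evenly spaced, equal weights leave training little to exploit. Inhibition, whose placement and delays were both free to change, is the much stronger candidate. It could overlap excitation in the null direction and arrive too late in the preferred one.

The obvious test is to switch inhibition off. That also raises input resistance and lets the voltage move nearer the excitatory reversal potential, which could compress tuning. But I can judge that from the traces I'll already be collecting, and it would matter only if responses approached that ceiling.

Next, then, I'll freeze the trained parameters and rerun the moving bars with inhibitory conductances set to zero in all five seeds, comparing preferred and null voltages. If they do approach saturation, I'll scale excitation down uniformly to restore the original preferred response amplitude. I expect, with good confidence, that most tuning will disappear, identifying the learned inhibition as its source, with any remainder measuring the contribution of excitation through the dendrites.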